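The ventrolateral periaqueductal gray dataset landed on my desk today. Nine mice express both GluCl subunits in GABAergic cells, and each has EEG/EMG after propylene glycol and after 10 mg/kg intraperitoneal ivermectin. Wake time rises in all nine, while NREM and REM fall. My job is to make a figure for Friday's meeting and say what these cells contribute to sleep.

A quick figure labeled "sleep-promoting neurons" would credit the cells with something this dose of ivermectin can do alone, just as consistently. On Friday I will say so and offer no verdict on the cells. I need a rerun alongside β-only mice, which lack functional channels. I will try 5 mg/kg, as 2.5 mg/kg may be too weak. Those doses are only lightly established, so I must confirm both undisturbed control sleep and real silencing. The eventual figure will show the two-subunit group's ivermectin-minus-vehicle change after subtracting the same change in controls.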